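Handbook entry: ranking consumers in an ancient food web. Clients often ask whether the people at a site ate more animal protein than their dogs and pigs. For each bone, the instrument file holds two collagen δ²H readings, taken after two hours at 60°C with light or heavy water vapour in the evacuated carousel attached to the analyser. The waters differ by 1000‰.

1. Expect pairs about 60‰ apart, because roughly 6% of the hydrogen exchanges here. The published 17–25% mostly reflects offline handling.
2. Calculate each bone's fraction, f = pair difference / (1000α), stating the fractionation factor α. Laboratories disagree, so this also checks the 6% locally.
3. Rank consumers on (δtotal − f × δex) / (1 − f), where δex = α(δwater + 1000) − 1000. Borrowing 20% puts collagen near 0‰, treated with −250‰ water, about 44‰ too high, which could pass for a dietary difference against correctly processed data.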